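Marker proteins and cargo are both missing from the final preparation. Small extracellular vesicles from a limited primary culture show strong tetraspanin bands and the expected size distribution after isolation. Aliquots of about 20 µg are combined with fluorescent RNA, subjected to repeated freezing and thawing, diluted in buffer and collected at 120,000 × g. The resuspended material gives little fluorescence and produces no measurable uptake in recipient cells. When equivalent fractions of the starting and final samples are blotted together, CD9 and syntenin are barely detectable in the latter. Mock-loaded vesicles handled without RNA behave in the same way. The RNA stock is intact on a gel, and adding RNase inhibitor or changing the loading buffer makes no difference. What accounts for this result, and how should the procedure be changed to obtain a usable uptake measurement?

The vesicles are most likely being lost at the 120,000 × g recovery step, so leave it out and control for the free RNA instead. Markers disappear along with cargo, even without RNA, so this is a recovery problem. Twenty micrograms diluted into an ultracentrifuge tube gives an invisible pellet that forms inefficiently, sticks to the wall and is easily discarded. Freezing and thawing may contribute by rupturing or aggregating vesicles.

To locate the loss, take one mock aliquot through the procedure and blot equal fractions of the input, thawed mixture, concentrated supernatant, resuspended pellet and an SDS sample buffer rinse of the tube. Signal in the supernatant means incomplete pelleting or rupture, signal in the rinse means adsorption or poor resuspension, and loss before spinning implicates the freezing step and its tube.

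For the next attempt:

- For a short RNA, load each aliquot with 1 nmol in 20 µL of Opti-MEM in a low-binding tube. Add the whole mixture to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum.
- Give control wells the same total RNA (4 µM) without vesicles, since most probably stays free. Subtract their fluorescence to estimate vesicle-dependent signal, which does not prove cytosolic delivery.
- Limit freezing and thawing to three cycles. If it proves damaging, incubate with cholesterol-conjugated RNA for an hour at 37 °C instead, accepting that much of this cargo will sit on the surface.
- Purify only if free RNA enters cells readily, as cholesterol conjugates do, or you need the loaded dose. Pool aliquots and use a small size exclusion column, or a pre-rinsed 100 kDa filter checked for RNA clearance. If you must pellet, spin for about 90 minutes in the smallest compatible tube, mark the pellet position, pipette off the supernatant and soak in 30 to 50 µL before resuspending. Confirm marker recovery, measure fluorescence against an RNA standard curve and dose by recovered particles.

Work this out with cell line vesicles to spare the primary material. Use a 96-well format to keep the concentration high, and wash and read the cells at about 4 and 24 hours. Include untreated and lipofected cells, and a 4 °C control to estimate surface binding. If the excess over free RNA is small, titrate the vesicle dose and check loading by capture on aldehyde/sulfate latex beads, which wash at low speed, alongside RNA alone.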